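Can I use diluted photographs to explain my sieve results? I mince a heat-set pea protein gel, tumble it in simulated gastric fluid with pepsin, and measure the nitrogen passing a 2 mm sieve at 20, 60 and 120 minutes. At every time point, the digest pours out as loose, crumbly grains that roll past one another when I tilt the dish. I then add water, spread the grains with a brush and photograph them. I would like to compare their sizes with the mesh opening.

Yes, go ahead. Diluted photographs mislead when a gel is sticky, because its fragments reach the sieve as clumps that water and brushing would take apart. In that case you would need to photograph the undisturbed digest first. Your grains already move independently in their own fluid at every time point, so spreading them preserves the sizes the sieve encounters and gives you cleaner outlines. Calculate each equivalent diameter as d = 2√(area/π), find the share of total particle area in grains above 2 mm, and compare that with the nitrogen retained.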